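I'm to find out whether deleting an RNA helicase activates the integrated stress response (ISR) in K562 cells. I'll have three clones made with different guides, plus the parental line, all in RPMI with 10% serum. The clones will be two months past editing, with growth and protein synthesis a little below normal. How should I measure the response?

Off-target editing is the obvious worry, but three different guides are unlikely to share an accidental target.

What holds my attention is that I'll be looking for a reaction to a small disturbance long after it began. The effects of a continuing challenge often shrink, for various reasons. In the marine microbe Schizochytrium, for instance, gene silencing weakens as a culture ages, although the silencing construct stays in place.

My continuing challenge is the missing helicase, and feedback may have had two months to quieten the usual signs. I could end up calling an active pathway inactive.

Chronic, mild activation in K562 can leave phospho-eIF2α blots, CHOP and ATF4 target transcripts all looking unchanged. Thapsigargin would only prove that I can see a large response. On limited evidence, ATF4 translation remains detectably raised, so I'll measure that.

I'll transduce every line, at under 50%, with a red fluorescent protein behind ATF4's two upstream open reading frames, plus GFP from a separate copy of the same promoter. On four days I'll collect at least 5,000 cells per sample by flow cytometry, dividing each median red/GFP ratio by that day's vehicle-treated parental value. I'll call the ISR active if the clones reproducibly exceed 1, and both the inhibitor ISRIB (500 nM, 24 hours) and helicase re-expression bring them back toward it.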